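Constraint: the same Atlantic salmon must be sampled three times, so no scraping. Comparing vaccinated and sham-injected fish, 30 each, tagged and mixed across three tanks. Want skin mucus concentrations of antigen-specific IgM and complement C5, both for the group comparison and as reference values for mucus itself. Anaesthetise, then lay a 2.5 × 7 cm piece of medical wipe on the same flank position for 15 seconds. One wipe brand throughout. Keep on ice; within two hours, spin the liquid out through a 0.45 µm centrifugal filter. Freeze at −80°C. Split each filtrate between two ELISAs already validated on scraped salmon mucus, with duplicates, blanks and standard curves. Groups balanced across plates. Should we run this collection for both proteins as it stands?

Mixed tanks and balanced plates protect the comparison, so the question is how much of each protein reaches the assay. The wipe covers 17.5 cm², and a liquid film 0.1 mm deep would supply about 175 µL. That is modest, but plausibly enough for four wells with some dilution. Two hours on ice should limit degradation, and both proteins are over ten times smaller than the filter pores.

Passing through a pore does not mean escaping the fibres, however. Even at 1 µg/mL, that sample would contain under 0.2 µg of a target protein. The wipe probably offers hundreds of square centimetres of fibre surface, which at roughly 0.1 µg/cm² could bind tens of micrograms. Other mucus proteins will compete for those sites, but substantial loss remains possible, and spinning out the liquid leaves bound protein behind. IgM and C5 need not behave alike. C5 is a particular concern because foreign surfaces can activate complement, potentially consuming it or changing what the antibody detects.

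Nothing in the plan would reveal this. Validation on scraped mucus did not test the wipe, and standards added to the plate bypass it. Using one brand might preserve a group ratio if a constant fraction were lost, but the reference concentrations would still be too low. Saturable binding could distort the ratio too.

I would therefore not run it for both proteins as it stands. First, pool scraped mucus from spare fish, including vaccinated ones, and compare untreated, filter-only and wipe-plus-filter aliquots at realistic volumes, holding times, and low and high concentrations, testing an alternative absorbent such as gauze alongside. Then collect with a material that gives high, consistent recovery of each protein, using separate materials if necessary.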